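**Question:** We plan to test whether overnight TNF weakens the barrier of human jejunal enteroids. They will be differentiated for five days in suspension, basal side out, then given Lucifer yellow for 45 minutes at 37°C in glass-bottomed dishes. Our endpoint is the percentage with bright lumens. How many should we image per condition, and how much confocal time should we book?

**Best answer:** Both depend on that endpoint, which infers a rate of entry from what a compartment holds. Contents also pile up when departure is slow. In maturing mouse cortex, paired sister astrocytes stay common after division has nearly stopped, probably because some never separate, so counting pairs exaggerates proliferation.

Your lumens have their slowest exit when junctions are intact. Differentiated basal-out enteroids can also transport Lucifer yellow inward, probably through the apical pump BCRP. Healthy lumens may therefore be brightest, making damage look protective however many you count.

Budget for measuring retention. Labs' results are mixed, so first check that your untreated enteroids accumulate dye. If they do, preload at 100 µM for about 30 minutes at 37°C, then follow the lumen-to-bath ratio in about 40 per condition for 90 minutes in calcium-containing medium. Add EDTA in excess of divalent cations and reimage after 30 minutes. Book about three hours per run, and score as intact those that load, hold and then release the dye.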